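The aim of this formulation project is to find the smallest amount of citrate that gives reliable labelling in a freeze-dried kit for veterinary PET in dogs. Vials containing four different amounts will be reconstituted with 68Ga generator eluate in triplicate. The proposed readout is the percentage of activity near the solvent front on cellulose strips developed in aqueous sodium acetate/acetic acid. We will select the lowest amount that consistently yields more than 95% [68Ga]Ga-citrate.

The pairing of cellulose with aqueous acetate is the detail that could decide this project wrongly. Under those conditions, uncomplexed gallium can run partly near Rf 0.2 and partly near 0.95, possibly as an acetate complex. The faster portion is indistinguishable from labelled citrate. The overstatement equals the free gallium percentage times the fraction migrating, so a kit with too little citrate could appear adequate. All vials will therefore be assayed on iTLC-SG, where the expected positions are about 0.1 for free gallium and 0.9 for product.

The developing solution will be made from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Every control and sample will be applied as a 3 µL spot and developed over 9 cm.

Support for these positions is limited, and laboratories have not all found the same thing. The analyst must therefore begin by running eluate and a known good product on separate strips. Eluate must show a lone peak near the origin and no activity where product runs. Otherwise, we will try iTLC-SG with methanol/acetic acid (9:1) under the same controls. Low recovery of gallium spiked into a kit will not by itself disqualify the assay, because spare citrate may bind the spike.

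Each scan will be split at the baseline between the control peaks, near Rf 0.5. Using counts adjusted for background and decay, labelling (%) will be 100 × product region counts / total strip counts.

Each vial will also be tested on iTLC-SG in acid-citrate-dextrose solution A, with colloid (%) calculated as 100 × origin counts / total strip counts. This strip cannot quantify free gallium, which accompanies the product to the front. Colloid should already lie at the acetate strip's origin and will not be deducted twice.

We will tabulate both measurements by citrate content and choose the lowest content at which all three vials exceed 95% labelling.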